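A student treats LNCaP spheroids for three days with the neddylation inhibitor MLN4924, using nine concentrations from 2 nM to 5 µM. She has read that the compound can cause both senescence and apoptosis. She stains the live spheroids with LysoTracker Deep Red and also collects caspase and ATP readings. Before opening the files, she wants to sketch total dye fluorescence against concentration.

The signal arises as dye accumulates in living outer layers, so its total reflects viable tissue.

**1. What shape should she draw?** She should draw a falling curve that closely follows ATP.

**2. Why should senescence produce no peak?** Arrest raises mean intensity only slightly while leaving spheroids smaller than controls, so the total drops.

**3. Where does the midpoint belong?** It belongs near the ATP EC50, potentially severalfold below the doses causing obvious death. Evidence covers few models and short exposures, so she should check her own ATP curve.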